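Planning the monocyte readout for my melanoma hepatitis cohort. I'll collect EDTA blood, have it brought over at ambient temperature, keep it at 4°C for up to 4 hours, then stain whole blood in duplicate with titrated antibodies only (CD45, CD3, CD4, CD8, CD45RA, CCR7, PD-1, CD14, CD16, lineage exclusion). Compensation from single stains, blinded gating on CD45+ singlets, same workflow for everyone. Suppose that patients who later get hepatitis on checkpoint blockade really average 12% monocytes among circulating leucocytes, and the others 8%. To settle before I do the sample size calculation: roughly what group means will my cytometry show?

The measured percentage is monocyte events divided by all CD45+ singlets, so it will depart from the true value only if cells are selectively lost or misclassified. An identical workflow would not remove such a bias, since it could shift both groups.

One possibility is that, without an Fc-blocking reagent, monocytes bind antibodies nonspecifically and are discarded by the lineage exclusion gate. However, staining takes place in whole blood, where abundant plasma IgG already competes for Fc receptors, and the antibodies are titrated. Residual background should be well below true lineage staining. About a quarter of monocytes would have to be excluded to turn 12% and 8% into 9% and 6%, which is implausible with sensibly placed gates.

Another is deterioration before staining, particularly as there is no viability dye. Monocytes could stick to the tube, while dying granulocytes could bind antibody or drop out of the denominator. Yet EDTA and cooling limit adhesion, few leucocytes die within several hours, and there is no density separation or freezing to distort the mixture. Even losing 5% of granulocytes, assuming they make up roughly 60% of leucocytes, would only raise the means to about 12.4% and 8.2%. Handling may shift activation markers, but total monocyte identification by CD14, CD16 and scatter is much less sensitive.

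The cytometry should therefore show group means of about 12% in patients who later develop hepatitis and 8% in the others, given routine red-cell lysis and a CD45+ denominator that includes granulocytes. The sample size calculation can use a difference of four percentage points, together with the between-patient standard deviation and the expected proportion developing hepatitis, with no allowance for assay attenuation.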